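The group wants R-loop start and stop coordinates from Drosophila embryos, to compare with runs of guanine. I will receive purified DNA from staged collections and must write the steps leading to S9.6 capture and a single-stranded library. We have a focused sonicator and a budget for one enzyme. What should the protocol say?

The thing I am cutting out is also the handle by which I will pick it up. Any tool that bites into such a handle can both falsify its length and remove it from the sample. Here that would mean losing hybrids, or separating their apparent starts from the guanine runs and overlooking a real association.

S1 would be the obvious purchase, but it yields shifted boundaries and inferior strand-specific maps in the plant protocol, conceivably through cuts in the hybrid. That is reason to distrust it for flies too.

I will order mung bean nuclease, which removes the displaced strand and cuts junctions with little loss of hybrid. The protocol will specify 5 U per 100 µl overnight at 37 °C, then phenol-chloroform and sonication to about 250 bp. A pilot titration should show which dose sharpens edges while retaining known fly peaks.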